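How much does a signal's position tell you about what made it? Spread an extract of the fungus Trichoderma on a chromatography plate, and you may find a spot exactly where the plant hormone auxin runs. But it can stain the wrong colour, and fade when you feed the fungus auxin's precursor. Another metabolite has travelled the same distance.

Now take a magnetic resonance spectrum of a mouse's lower spinal cord. Brain researchers would call one of its peaks myo-inositol. Here it is probably mainly glycine, which is plentiful in the cord and resonates at almost the same frequency.

An address can have several occupants, and we tend to count only the one we know.

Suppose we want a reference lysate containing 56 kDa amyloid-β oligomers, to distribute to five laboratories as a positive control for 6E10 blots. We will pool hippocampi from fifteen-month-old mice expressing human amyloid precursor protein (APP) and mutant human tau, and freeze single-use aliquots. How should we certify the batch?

Our address is 56 kDa, and just as the cord is rich in glycine, these brains are rich in human tau, which runs about there. You couldn't deduce that 6E10 would notice it. But tau transgenics without human APP can give a 6E10 band near 55 kDa, possibly by cross-reaction. That evidence is slight, but we risk sending five laboratories a positive control that contains none of the oligomer.

We can't judge this band by colour, and wild-type tissue lacks both suspects. So run the pool beside tau-only lysate of the same age and preparation, containing at least as much human tau. Add APP-only lysate and a secondary-only blot. If the tau-only lane has the band, hold the batch. Certify it only if the band survives tau immunodepletion and is recovered by an antibody specific for an end of amyloid-β.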